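When does a poor result reflect the test? Indole protects some bacteria from an antibiotic, but a mutation can shift the dose needed, possibly by altering a balance between defence and stress. Tested only at the parent's dose, the mutant seems unprotectable.

Peptides are identified by breaking them in collisions. Some highly charged ones give their best fragments far below the default energy, probably because they cleave easily, and so look faint at the default. Both are measured away from their optimum.

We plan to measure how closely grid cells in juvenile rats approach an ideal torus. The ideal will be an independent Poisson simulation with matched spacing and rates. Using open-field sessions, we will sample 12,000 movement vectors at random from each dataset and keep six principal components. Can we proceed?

A single default is again applied to different subjects, and it will understate whichever lies further from its best conditions.

- The dose or energy corresponds to the sampling rule.
- The parent strain or ordinary peptide corresponds to the simulation.
- The mutant or fragile peptide may correspond to the recording, whose weak torus could be mistaken for immaturity.

In adult rats, the torus is clear in the most active vectors, probably oscillation peaks, and largely lost in random ones. Non-oscillating Poisson cells show the opposite. Whether juveniles follow adults needs testing, and two rules take the place of a dose series. Score 12,000 most active and 12,000 random vectors from both datasets. Add a simulation oscillating at the juveniles' own spike frequencies, repeat about 20 times, and report any reversal in the ranking.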